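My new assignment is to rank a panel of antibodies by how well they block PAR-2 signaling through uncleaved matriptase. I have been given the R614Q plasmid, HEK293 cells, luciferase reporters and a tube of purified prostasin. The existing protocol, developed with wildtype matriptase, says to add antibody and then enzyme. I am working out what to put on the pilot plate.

The target is locked as a zymogen, yet the prostasin comes from a tube. That pairing can sit at background even while wildtype responds, leaving me nothing to inhibit and a false impression that uncleaved matriptase cannot signal. With active, anchored prostasin made by the same cells, R614Q should roughly equal wildtype.

So I need full-length prostasin DNA. Each well of my 24-well pilot gets 100 ng apiece of prostasin, matriptase, HAI-1 and PAR-2 plasmids, 50 ng SRE-firefly and 20 ng Renilla. I'll exchange medium at 18 and 48 hours, starve overnight, and normalize firefly/Renilla to corresponding wells lacking matriptase. Wildtype goes alongside, with S805A matriptase, S238A prostasin and each protease alone as negatives.

I lose the timed trigger, so antibodies and isotype controls will need to be present early and replenished with each exchange. First, though, untreated R614Q must give a usable window. Shared membrane location is only the probable explanation, and even clean inhibition won't tell me which protease cuts the receptor.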